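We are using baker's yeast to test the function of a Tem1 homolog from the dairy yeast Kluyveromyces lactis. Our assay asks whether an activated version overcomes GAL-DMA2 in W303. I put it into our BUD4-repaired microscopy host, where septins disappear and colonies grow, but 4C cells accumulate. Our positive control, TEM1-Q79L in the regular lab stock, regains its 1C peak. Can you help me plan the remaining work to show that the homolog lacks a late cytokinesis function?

First find out whether the difference belongs to the host. Baker's yeast TEM1-Q79L itself gives your homolog's pattern when BUD4 is repaired: septins clear and cells proliferate, but cytometry shows failed division. It restores division with the native truncation, which your positive control carries.

1. Put empty vector, TEM1-Q79L and the activated homolog into both hosts, with and without GAL-DMA2. Match expression constructs and fluorescent markers. Use the native allele, because deleting BUD4 independently relieves the septin block.

2. Plate every strain with and without galactose. For DNA profiles, add galactose 30 minutes ahead of G1 release and collect through a second cycle.

3. Film both hosts at about two-minute intervals, counting septin loss even without splitting, and scoring constriction on its own.

4. Check that induced GAL-DMA2 vector controls fail in both hosts. Then compare the proteins within each host for clearance, constriction, 1C return and growth.

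A missing late function becomes plausible if the homolog allows constriction without division where TEM1-Q79L achieves both. The host effect has no known mechanism, so measure it for your homolog and limit the conclusion to W303.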